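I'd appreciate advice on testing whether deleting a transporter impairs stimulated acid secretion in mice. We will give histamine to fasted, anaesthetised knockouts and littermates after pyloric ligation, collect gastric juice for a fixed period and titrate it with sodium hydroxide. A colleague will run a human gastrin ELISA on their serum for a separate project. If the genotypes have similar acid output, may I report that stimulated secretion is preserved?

Calculate each mouse's acid output from the titration and compare the genotypes directly. Titrate the whole collection to pH 7.0, multiply the millilitres of sodium hydroxide by its concentration in millimoles per litre, and divide by the collection time in hours. That gives micromoles of acid per hour. Keep the histamine dose per body weight and the timing uniform, and match the groups for age and sex.

Extra assay controls become necessary when normal secretion is inferred from unchanged serum gastrin, because one human ELISA has reportedly missed high gastrin in mice. In that situation you would run known high-gastrin animals and their controls alongside yours. You are measuring the acid itself, so nothing your colleague's kit misses can alter your result, and your question needs no such animals.

Decide beforehand how large a reduction would matter, and estimate the genotype difference with its confidence interval, counting each mouse once. If the interval excludes that reduction, go ahead and report that histamine-stimulated acid secretion is preserved.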